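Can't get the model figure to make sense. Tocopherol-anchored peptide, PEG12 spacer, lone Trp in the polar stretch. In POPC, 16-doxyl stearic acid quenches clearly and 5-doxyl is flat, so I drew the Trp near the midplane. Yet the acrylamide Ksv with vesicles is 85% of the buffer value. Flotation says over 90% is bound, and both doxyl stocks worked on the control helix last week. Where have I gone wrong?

The misstep is reading a depth from 16-doxyl quenching when 5-doxyl is flat. Your Trp is most likely in the water or just outside the headgroups. With over 90% bound, free peptide can't explain a Ksv that high, and a midplane Trp should still show some 5-doxyl quenching. An exposed position also suits a polar stretch on a PEG12 spacer.

The likeliest explanation is that the probe reaches the Trp. The 16-doxyl chain is flexible and can bring its nitroxide to the surface, which is called snorkelling. That doesn't fully explain the flat 5-doxyl result, so check by EPR that both probes enter these vesicles. The fatty acid can also leave the bilayer and associate with the peptide, particularly a cationic or clustered one. Your control helix shows that the stocks are active but tests neither mechanism.

The other candidate is that some of the signal isn't Trp. Tocopherol with a free phenol absorbs near 295 nm and emits near 325 nm, so you could be quenching the anchor. This matters much less if it is ester-linked, and I'd expect some 5-doxyl response too.

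Start by comparing blank-corrected spectra with and without vesicles. Burial usually gives brighter, bluer emission. Little change supports exposure, as does a red shift, since the tag can shield the Trp in buffer and uncover it on anchoring. Then subtract your quenched spectrum from the unquenched one. Lost emission near 350 nm points to exposed Trp, whereas a loss near 325 nm suggests tocopherol or a small buried population. A Trp-free conjugate separates those two, and reading at 360 nm reduces the anchor's contribution.

To pursue the mechanism, repeat with 5- and 16-doxyl PC mixed into the film at about 10 mol%, since these stay in the bilayer. If the deep quenching disappears, the fatty acid probe was responsible. Persistent quenching wouldn't prove burial, because these chains can bend upward too. Titrating untagged peptide with 16-doxyl stearate in buffer tests for direct association, provided you include a solvent-only control. If things remain ambiguous, use iodide quenching at constant ionic strength as a second measure of exposure.

For the figure, draw the tocopherol in one leaflet, the PEG emerging from the surface, and the Trp in a mobile, water-exposed segment. State in the legend that the placement rests on acrylamide accessibility and flotation, and that depth was not determined.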